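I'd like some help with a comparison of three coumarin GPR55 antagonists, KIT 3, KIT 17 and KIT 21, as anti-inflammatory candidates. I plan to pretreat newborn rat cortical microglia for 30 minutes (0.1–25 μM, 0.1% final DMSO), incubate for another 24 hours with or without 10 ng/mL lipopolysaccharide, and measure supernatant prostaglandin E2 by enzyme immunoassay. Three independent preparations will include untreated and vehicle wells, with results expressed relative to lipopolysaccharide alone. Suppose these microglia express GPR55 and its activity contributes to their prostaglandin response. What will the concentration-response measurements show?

Lipopolysaccharide should induce COX-2 and mPGES-1 and raise prostaglandin E2 well above baseline over 24 hours. If GPR55 activity contributes as you suppose, blocking it should remove part of that rise. You need no added agonist, since the premise already implies endogenous or constitutive receptor activity, and 30 minutes is ample for small lipophilic compounds to reach the receptor.

One concern is that cell loss or precipitation at 25 μM could distort the curves. Halving prostaglandin through toxicity would require substantial damage, which a parallel viability assay would readily detect. This mainly threatens the top concentration and is unlikely to explain a graded decline at lower ones. Your 0.1% DMSO should have little effect and is controlled.

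Another is that coumarins can act on other targets, including cannabinoid receptors and prostaglandin-forming enzymes. At micromolar concentrations that could add to the inhibition and alter the ranking. It would still be useful anti-inflammatory activity, but you couldn't assign all of it to GPR55.

I expect concentration-dependent reductions in lipopolysaccharide-stimulated prostaglandin E2, probably slight at 0.1 μM and clearest from the low micromolar range upwards, with little change in unstimulated wells. Inhibition may plateau above baseline because GPR55 supplies only part of the response. The information given doesn't determine which compound will be best, so compare both potency and maximal inhibition at concentrations that preserve viability.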